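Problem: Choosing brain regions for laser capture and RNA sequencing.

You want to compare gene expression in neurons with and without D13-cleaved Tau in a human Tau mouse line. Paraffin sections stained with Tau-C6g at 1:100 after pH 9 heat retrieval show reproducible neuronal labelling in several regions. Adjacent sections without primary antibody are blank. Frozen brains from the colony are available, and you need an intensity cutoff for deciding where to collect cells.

None of these controls exposes the antibody to brain that lacks its epitope. Under these conditions Tau-C6g labels wild-type mouse brain too, so any cutoff could sort cells by an unknown cross-reacting target. Reproducibility and blank no-primary slides cannot exclude that.

Remedy: Before paying for sequencing, look for cleavage by denaturing immunoblot against a digested standard.

1. Dissect candidate regions from frozen transgenic brain and from wild-type or Tau-knockout brain. Extract them in RIPA containing protease and phosphatase inhibitors.
2. Generate the standard by incubating about 200 ng of recombinant human Tau with 330 ng of active Caspase-6 at 37°C for one and four hours. Reserve uncut material.
3. For a tissue control, hold transgenic lysate at 95°C for five minutes, centrifuge, and precipitate the soluble fraction with acetone. Redissolve it in caspase buffer and digest 100 µg as above, again reserving some uncut.
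4. Separate the controls and about 20 µg of each extract by SDS-PAGE, then transfer.
5. Incubate overnight at 4°C with Tau-C6g at a dilution that detects only the cut form of the recombinant protein. Use a light-chain-specific secondary to avoid immunoglobulin heavy chains.
6. Check on duplicate membranes that digestion removes the Tau12 epitope (residues 9–18) while sparing total Tau.

Interpretation: A region qualifies if it gives a Tau-sized band missing from both epitope-free brain and uncut recombinant Tau. If your line also expresses human Caspase-6, attributing the band to that enzyme requires an increase over Tau-only mice.

Do not use regions without a band as your "uncleaved" group. Tau-C6g can overlook cleaved brain Tau, and its sensitivity in vivo is unproven. A blank tissue digest makes a negative especially uninformative.

Even a positive blot cannot identify individual neurons. Evidence on staining is limited to one protocol, so you can try others, but select cells only once epitope-free sections are blank and preadsorption with cleaved Tau abolishes labelling.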